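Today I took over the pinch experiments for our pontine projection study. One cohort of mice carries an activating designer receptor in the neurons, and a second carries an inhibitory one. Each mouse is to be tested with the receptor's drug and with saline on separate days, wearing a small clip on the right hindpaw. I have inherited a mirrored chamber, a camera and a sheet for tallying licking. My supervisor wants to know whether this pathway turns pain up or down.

The standard approach is to tally licking during the pinch and treat less as analgesia, but I could see less in both cohorts. Silencing might remove the urge to lick, while activation might provoke so much shaking that licking gets squeezed out. I would then describe my most sensitized mice as protected. Above all, I need shaking times and footage after release.

1. I will counterbalance drug and saline order. After dosing, I will film an unstimulated baseline, about 60 seconds with the clip, and five minutes without it. Pilot mice will tell me whether that outlasts control recovery.
2. In all three periods, I will mark when each shaking or licking episode begins and ends, and report seconds and bouts. Single licks are too quick to count.
3. I will commit beforehand to three main outcomes, namely shaking time under the clip, licking under the clip, and licking afterward.
4. If asked for one clip-period number, I will give (shaking seconds + licking seconds) / observed seconds, with overlap counted once. It is unvalidated and could mask a switch, so its parts go beside it.
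5. I will read more shaking plus drawn-out licking afterward as a heightened response, even with fewer bouts under the clip. I will infer less pain only if responding falls, nothing takes its place, and movement is intact.
6. Displacement is a likely explanation resting on little evidence, so I will plot each mouse's shaking against its licking and examine the timelines.
7. My baseline will show whether the drug alone triggers either behavior. I will also log jumps and escape attempts and run an open field, since activation might cause general hypervigilance.
8. I will confirm the direction with another sustained stimulus, such as mustard oil. Unchanged heat latencies would not exclude an effect, and neither would unchanged formalin licking, which may already be at a ceiling.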